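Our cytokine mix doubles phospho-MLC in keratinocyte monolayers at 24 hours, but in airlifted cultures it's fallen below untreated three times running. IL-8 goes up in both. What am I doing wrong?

Quite possibly nothing. Psoriasis-like cytokines can raise phospho-MLC in monolayers yet lower it in stratified epidermis within 24 hours. Three drops in a row, with IL-8 confirming stimulation, make that my first bet, though it isn't established for every mix or cell source.

The reason may be anchorage. Monolayer cells pull on matrix adhesions, which inflammation enlarges, whereas suprabasal cells depend on cell-cell junctions, which it weakens. The cytokines also impair differentiation, which appears to build junctional phospho-MLC. Monolayers show the rise even on soft gels, so matching stiffness won't reconcile the models.

Score basal and suprabasal layers separately in sections, alongside E-cadherin and keratin 10 or loricrin. Expect the mainly basal Ser19 signal to fade and the suprabasal Thr18/Ser19 outlines to fragment, with junctional protein loss clear by 48 hours. For blots, normalise to total MLC, because thickening and extra keratin distort other loading measures.

Next is timing. IL-8 accumulates in the medium, while phospho-MLC is a snapshot, so the tissue may have peaked and adapted before you harvest. Tissue damage is the third possibility, particularly with longer exposures. If H&E shows pyknotic nuclei or separating layers, cut the dose three- to fivefold.

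The technical cause worth excluding is phosphate loss during harvest, as inserts take longer to handle and treated tissue may be affected differently. Skip washes and barrier measurements, alternate between groups, and go straight into cold 4% paraformaldehyde, or ice-cold 10% TCA for blots.

To separate these, run treated and untreated inserts at 2, 6, 24 and 48 hours, ideally in triplicate, with a monolayer receiving the same mix in airlift medium. That also checks whether calcium or supplements explain the reversal. Halve each insert for sections and a blot, and include an hour of 10 to 20 µM Y-27632 on a spare to confirm that the signal can fall.

An early rise points to timing, a basal rise to averaging across layers, and a drop that disappears with rapid harvest to handling. If phospho-MLC falls relative to total across layers in healthy tissue, accept the result, and check patient sections to see which model better reflects the disease. There, trust border pattern over intensity, which varies with handling.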